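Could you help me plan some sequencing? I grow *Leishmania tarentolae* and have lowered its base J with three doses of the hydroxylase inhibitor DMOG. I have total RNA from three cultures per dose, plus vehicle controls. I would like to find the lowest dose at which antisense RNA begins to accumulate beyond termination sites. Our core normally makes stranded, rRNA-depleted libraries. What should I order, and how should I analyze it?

Order poly(A)-selected libraries alongside the depleted ones, because your apparent threshold could depend on the RNA fraction.

In bloodstream *Trypanosoma brucei*, J loss gives local antisense peaks in poly(A) RNA that barely register after depletion. The likely reason is that depletion retains some 10–100 times more background antisense. Depletion does, however, expose the broad rise after loss of histone H4v, which selection largely misses.

That evidence is limited and may not carry over to *Leishmania*, where J loss causes much stronger readthrough. Both preparations might work for you, but check this, particularly at your lowest dose.

1. Divide every RNA sample between a stranded oligo(dT)-selected library and a stranded, random-primed, depleted library. Keep all three replicates and use the same sequencer.
2. Tally each strand along whole chromosomes in 5 kb windows, moving 1 kb at a time. Enlarge sparse windows. Assign antisense from each unit's orientation, noting that readthrough at head-to-tail junctions will be sense.
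3. Express counts per million mapped reads and calculate treated over vehicle separately for each preparation. Do not normalize to unit interiors or total antisense, since a general increase would disappear.
4. Overlay the ratios on unit boundaries. At each dose, assess local peaks and unit-wide elevation independently.
5. Confirm that sense coverage holds steady, as DMOG can affect other enzymes. Compare vehicle antisense between preparations to learn your background. Your highest dose can be a provisional positive control if its J loss is substantial.
6. State the lowest responsive dose for each fraction. If one stays flat, consult the other before calling that dose inactive. More reads will not enlarge a diluted fold change.

You will be measuring accumulated RNA, so use a nascent RNA assay if you need to distinguish readthrough from altered processing or stability.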